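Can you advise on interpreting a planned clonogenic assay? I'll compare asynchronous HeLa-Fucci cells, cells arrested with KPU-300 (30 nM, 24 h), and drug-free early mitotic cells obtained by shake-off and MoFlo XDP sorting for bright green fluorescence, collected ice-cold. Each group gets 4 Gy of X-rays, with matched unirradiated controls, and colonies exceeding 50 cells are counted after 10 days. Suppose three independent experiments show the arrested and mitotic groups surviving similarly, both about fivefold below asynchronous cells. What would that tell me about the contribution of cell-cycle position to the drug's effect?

Only your drug-free mitotic cells go through shake-off, sorting and chilling, so it is worth asking whether handling could make them look radiosensitive. Cells killed by handling alone drop out when you normalise to that group's unirradiated plating efficiency. To mislead you, the procedure would have to make the remaining cells several times more likely to die from 4 Gy, and by about the same amount as the drug does. Brief shear and cold are unlikely to do that, and the cold mainly holds the cells in mitosis. Mitosis itself is a highly radiosensitive phase, and a fivefold survival difference at this dose is well within what it can explain.

I would therefore conclude that accumulation in early mitosis is sufficient to account for most or all of the radiosensitisation by KPU-300 under these conditions. Cells at that stage are about equally sensitive with or without the drug, so at 30 nM for 24 hours and 4 Gy, you have no need to invoke an additional sensitising mechanism.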